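Skimming a blot from bafilomycin-treated cells, I might decide that starvation barely stimulates autophagy signalling. But the drug, added to block degradation so that turnover can be measured, itself raises an initiation signal in fed cells, probably through oxidative stress. The starvation response then looks smaller than it is.

My other reading concerned bacterial metal export, followed by chasing out an isotope with unlabelled metal. A chase that a resistant strain tolerates can overload a sensitive one and slow its loss of label, possibly by inhibition or by diluting the tracer inside. In both assays, what the procedure does depends on the state of the cells receiving it.

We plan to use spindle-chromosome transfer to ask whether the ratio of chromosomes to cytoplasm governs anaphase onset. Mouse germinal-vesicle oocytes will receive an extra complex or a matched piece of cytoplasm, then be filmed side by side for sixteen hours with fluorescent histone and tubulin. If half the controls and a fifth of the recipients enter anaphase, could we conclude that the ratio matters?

Sixteen hours of imaging is also a procedure applied to cells in two different states. Like the chase, it might be bearable for one group and too much for the other. Bafilomycin narrows a gap, but here I'd suspect a widened one, since there is limited evidence that added chromosomes make immature oocytes sensitive to filming. We could build a theory of chromosome dosage on microscope stress. If our incubator rate is well above half, the controls would already be hinting at trouble.

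I couldn't draw the conclusion until both groups had been scored without imaging. I'll leave half of each in the incubator, with the same reporters and medium, then count polar bodies everywhere at once and check segregation on spreads. Only a gap that survives there belongs to the transfer. Meanwhile, the most I could write is that fewer recipients entered anaphase under live imaging, possibly through greater sensitivity to it.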